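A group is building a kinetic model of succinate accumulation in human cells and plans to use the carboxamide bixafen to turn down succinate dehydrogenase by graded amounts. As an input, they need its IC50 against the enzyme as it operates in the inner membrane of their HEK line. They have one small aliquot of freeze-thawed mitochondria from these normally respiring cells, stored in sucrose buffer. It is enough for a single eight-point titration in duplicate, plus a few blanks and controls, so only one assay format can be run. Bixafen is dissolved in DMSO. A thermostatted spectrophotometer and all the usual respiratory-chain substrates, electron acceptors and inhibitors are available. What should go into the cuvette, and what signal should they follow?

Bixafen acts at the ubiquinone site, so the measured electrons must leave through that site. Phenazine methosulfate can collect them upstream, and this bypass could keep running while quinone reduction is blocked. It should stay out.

Should decylubiquinone stay out too? It uses the right site, but that makes it a potential competitor of bixafen. Tens of micromolar could push the curve to higher doses by an amount the facts here cannot tell me. Since these cells respire normally, their membranes already contain working ubiquinone, and that is the supply the model is meant to describe.

Their complex III should also work, so it can carry electrons from that pool to cytochrome c, which can reach it after freeze-thawing. Cyanide will prevent reoxidation, while antimycin must be omitted. The remaining risk is that bixafen also inhibits complex III, which a substrate bypassing complex II would reveal.

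I would add no quinone and follow cytochrome c reduction at 550 nm. I would warm equal portions of mitochondria in 25 mM phosphate, pH 7.4, with 10 mM succinate, 3 µM rotenone, 0.3 mM cyanide and eight half-log bixafen doses from 10 nM, matching DMSO in the vehicle cuvettes. Adding 50 µM oxidized cytochrome c starts the reaction. Spare material goes to a 20 mM malonate blank for subtraction and a pair running on 20 mM glycerol-3-phosphate, with and without a half-inhibitory dose. I am reasonably sure this gives the most relevant IC50 available from one aliquot.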